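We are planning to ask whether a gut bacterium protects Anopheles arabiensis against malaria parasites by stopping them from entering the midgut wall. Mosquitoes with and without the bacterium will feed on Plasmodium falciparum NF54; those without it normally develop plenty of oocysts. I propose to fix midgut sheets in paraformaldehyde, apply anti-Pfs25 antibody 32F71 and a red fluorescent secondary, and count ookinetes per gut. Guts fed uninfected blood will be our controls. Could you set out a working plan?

Test the stain before you use it to judge protection. Antibody 32F71 fails to reveal ookinetes in paraformaldehyde-fixed sheets, leaving heavily infected guts apparently empty. Your uninfected controls would be blank too, and could not warn you. The evidence is limited to one protocol, using FITC-labelled antibody and strain 3D7A in Anopheles stephensi, and the cause is unresolved. You therefore need to check your own mosquito, parasite and labelling scheme.

1. Infect a cohort without the bacterium, since you know these mosquitoes are susceptible. In resistant mosquitoes, a blank gut could be a true negative.

2. Collect guts during invasion. This peaks at 24–32 hours in A. stephensi, but your species may differ, so sample several times between 24 and 48 hours. Keep part of the cohort alive.

3. Process the guts by your exact protocol, alongside uninfected ones.

4. Count oocysts in the remaining mosquitoes on day 10.

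5. Read the results together. If ookinetes stain within the epithelium and uninfected guts are blank, you can use the stain. If the sheets are blank but oocysts are abundant, detection has failed. If you find neither ookinetes nor oocysts, the stain is still untested and you must repeat the feed.

Meanwhile, answer your question by histology. Collect blood-fed guts from both groups across the same times, cut each completely into 2 µm sections and stain with Giemsa. Examine every section at 400× and 1000×, following each parasite through neighbouring sections so that you count it once. Tally ookinetes inside the epithelium separately from those that have yet to enter.

If you need flat sheets, another antibody or fixative is worth trying, but neither is an established cure and each must pass the same test. Staining early oocysts does not qualify, because they are a later stage on the gut's outer surface. Base the comparison on serial sections until a sheet protocol passes.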